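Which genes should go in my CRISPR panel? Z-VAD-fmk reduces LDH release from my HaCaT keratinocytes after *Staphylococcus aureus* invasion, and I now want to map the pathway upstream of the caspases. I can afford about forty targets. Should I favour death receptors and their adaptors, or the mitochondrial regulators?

Most people would confirm equal bacterial counts and then order apoptosis guides. However, Z-VAD-fmk also hits staphopain A, a bacterial protease that produces apoptosis-like killing without affecting early counts. Your drug's relevant target might not be in the human genome.

That cross-inhibition comes from purified-enzyme work, so test before spending. Knock out caspases first, including 3 and 7 together, and infect with and without drug. Subtract uninfected LDH and compare with parental cells. If the knockouts die normally and the drug still rescues them, postpone the panel and check whether rescue disappears with an existing staphopain A mutant.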